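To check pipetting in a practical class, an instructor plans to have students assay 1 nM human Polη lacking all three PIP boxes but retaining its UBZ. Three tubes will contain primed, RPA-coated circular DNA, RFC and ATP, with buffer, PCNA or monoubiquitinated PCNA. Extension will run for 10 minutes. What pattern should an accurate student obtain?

Model answer: The exercise varies a component that the enzyme cannot bind normally, but that is itself assembled on the substrate. Anything that alters a substrate can alter a reaction without binding the enzyme. Here RFC puts a ring at the primer junction, probably making the end less accessible. Marking for three equal lanes would penalise accurate students.

The buffer tube should show the most extension, and both clamp tubes should show less. Ubiquitin brings no rescue, since the UBZ can stimulate only when at least one PIP box is present. The instructor should establish the size of the decreases from replicates with verified protein, ensure that the buffer lane is strong but unsaturated, and expect both clamp-to-buffer ratios to be below one. Pipetting should be marked on agreement between identical tubes.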